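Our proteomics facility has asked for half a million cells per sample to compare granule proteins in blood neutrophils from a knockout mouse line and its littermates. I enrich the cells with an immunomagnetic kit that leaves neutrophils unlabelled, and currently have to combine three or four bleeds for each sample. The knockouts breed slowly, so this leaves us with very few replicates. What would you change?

Extra low-speed washes are most people's first adjustment, yet they leave behind the platelets that often cling to mouse neutrophils and reduce their recovery in such kits. I would make both genotypes platelet-deficient before sampling. After ethical review, administer about 2 µg/g of anti-GPIbα by tail vein, wait several hours to a day, and then bleed. You might need only half as many mice per sample. That gain is uncertain, and the proteome may not be unaffected, so first test recovery, activation and granule protein content in littermates given either this antibody or its isotype control.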